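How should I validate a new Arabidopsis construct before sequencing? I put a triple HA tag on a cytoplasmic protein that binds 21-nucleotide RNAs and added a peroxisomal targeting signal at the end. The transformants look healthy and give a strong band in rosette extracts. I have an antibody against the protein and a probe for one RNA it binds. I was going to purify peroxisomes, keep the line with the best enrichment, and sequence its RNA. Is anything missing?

Choose the line by RNA delivery. An HA-tagged protein can bring in cargo efficiently and still be faint or absent in purified peroxisomes, even with your antibody against the protein. Its abundance depends on surviving and staying there, so your screen could discard good lines. Degradation or export might explain this, but neither is established, and the evidence is narrow enough that every fusion needs testing.

1. Make matched lines with and without the signal, keeping it exposed at the extreme C-terminus. Since you have an antibody, include an untagged version. Without one, a minimal tag would be a sensible precaution.

2. Purify peroxisomes from the lines in parallel, using about 20 grams of fresh, never frozen, leaves per sample. Recover RNA and protein from each preparation, and save total extract.

3. Run separate blots for the fusion and a marker such as hydroxypyruvate reductase. Load more peroxisomal protein for the fusion, pick the amount with a loading series, and report the difference.

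4. Probe for your known RNA, which is the deciding test. Across biological replicates, it should appear in peroxisomes only when the signal is present. Verify that both lines contain it in total extract and give comparable marker recovery, or an empty control lane means little.

5. Keep lines that deliver the RNA, however weak their protein band. If you detect neither RNA nor fusion, import remains unproven, and you should consider whether the C-terminus is buried.

6. Compare the sequenced cargo with an immunoprecipitate of the identically tagged, untargeted protein. Peroxisomes may reveal additional RNAs, probably because cargo builds up and stays enclosed after release. Use immunoblots or mass spectrometry to check that other RNA-binding proteins did not bring them in.

The approach has been shown only for small RNAs, needs cargo that survives inside, and is less suitable for proteins acting outside the cytoplasm. It measures neither binding affinity nor the fraction of fusion imported.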